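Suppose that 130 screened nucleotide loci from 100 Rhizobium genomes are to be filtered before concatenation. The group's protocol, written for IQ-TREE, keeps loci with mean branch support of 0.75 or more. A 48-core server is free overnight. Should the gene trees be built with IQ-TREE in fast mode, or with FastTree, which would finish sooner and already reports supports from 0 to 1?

The second option changes the measuring tool while leaving the acceptance limit in place. Whenever a replacement tool reads systematically high, such a limit loosens, although nobody has edited it.

For close bacterial relatives like these, FastTree is known to be the higher reader, probably because its fixed model overstates support. Many loci that the protocol was meant to exclude would enter a matrix still described as filtered.

Choose IQ-TREE, since its cutoff cannot be carried over to FastTree's SH-like values without recalibration. The run may take about five times longer, which should fit easily into the night. Assign one locus to each core with `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`. Sum the internal supports, divide by their number with zeros included, divide again by 100, and retain loci reaching 0.75.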